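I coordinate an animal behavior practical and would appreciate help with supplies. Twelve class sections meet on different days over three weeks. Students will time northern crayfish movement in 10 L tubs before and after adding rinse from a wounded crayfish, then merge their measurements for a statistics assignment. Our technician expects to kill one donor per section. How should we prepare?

Make everything beforehand from three donors. This spares nine animals and gives every section the same mixture, keeping donor differences out of the merged data. Frozen rinse remains usable for roughly a month.

Have your technician humanely kill them and wash each one's cut surfaces with 100 mL of water. Combine, filter and immediately freeze 20 mL portions at −20°C. Before class, thaw one and add 180 mL of water, providing ten 20 mL doses to use within 3.5 hours. Because success with freezing differs among laboratories, rehearse against water and include controls in every section.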